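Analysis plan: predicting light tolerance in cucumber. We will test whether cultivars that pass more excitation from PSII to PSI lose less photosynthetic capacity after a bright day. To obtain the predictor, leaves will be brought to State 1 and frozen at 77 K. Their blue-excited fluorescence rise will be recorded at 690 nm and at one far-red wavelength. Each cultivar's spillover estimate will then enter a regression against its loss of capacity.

We will first scan R = Fv/Fm from 730 to 780 nm in 10 nm steps and try its minimum as the PSI channel. In such leaves R is lowest near 750 nm, so detecting further out would raise our predictor.

Spillover will be S = [R(λ)/R690 − γ]/(1 − γ), where γ is direct PSII emission's share of Fm. We will report γ from 0 to 0.20, a working range at 760 nm. Because a common γ cannot reorder cultivars, we will rerun the regression with γ varying between them, and claim an association only if it survives.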